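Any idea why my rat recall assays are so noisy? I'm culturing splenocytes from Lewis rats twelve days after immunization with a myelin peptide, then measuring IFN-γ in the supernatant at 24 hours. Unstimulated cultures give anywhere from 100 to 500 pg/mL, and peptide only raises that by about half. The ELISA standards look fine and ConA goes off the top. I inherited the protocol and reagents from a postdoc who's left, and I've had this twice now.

My best bet is ongoing activation in vivo, especially if you used complete Freund's adjuvant. Day 12 spleens can secrete IFN-γ spontaneously, and 24 hours is early for peptide recall. Run naive, adjuvant-only and immunized cells in both inherited and fresh medium.

- If only injected rats are high, suspect the adjuvant. Use draining lymph nodes around day 9 or 10, which also avoids suppressive splenic macrophages.
- If background follows the medium, suspect serum or endotoxin. Replace it, or try 1% normal rat serum.
- If recall stays weak, the peptide may have deteriorated. Confirm it matches the immunogen and titrate fresh stock at 1, 10 and 50 µg/mL.

Plate triplicates of 400,000 viable cells and sample at 48 and 72 hours. After complete Freund's, PPD is a better recall control than ConA.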